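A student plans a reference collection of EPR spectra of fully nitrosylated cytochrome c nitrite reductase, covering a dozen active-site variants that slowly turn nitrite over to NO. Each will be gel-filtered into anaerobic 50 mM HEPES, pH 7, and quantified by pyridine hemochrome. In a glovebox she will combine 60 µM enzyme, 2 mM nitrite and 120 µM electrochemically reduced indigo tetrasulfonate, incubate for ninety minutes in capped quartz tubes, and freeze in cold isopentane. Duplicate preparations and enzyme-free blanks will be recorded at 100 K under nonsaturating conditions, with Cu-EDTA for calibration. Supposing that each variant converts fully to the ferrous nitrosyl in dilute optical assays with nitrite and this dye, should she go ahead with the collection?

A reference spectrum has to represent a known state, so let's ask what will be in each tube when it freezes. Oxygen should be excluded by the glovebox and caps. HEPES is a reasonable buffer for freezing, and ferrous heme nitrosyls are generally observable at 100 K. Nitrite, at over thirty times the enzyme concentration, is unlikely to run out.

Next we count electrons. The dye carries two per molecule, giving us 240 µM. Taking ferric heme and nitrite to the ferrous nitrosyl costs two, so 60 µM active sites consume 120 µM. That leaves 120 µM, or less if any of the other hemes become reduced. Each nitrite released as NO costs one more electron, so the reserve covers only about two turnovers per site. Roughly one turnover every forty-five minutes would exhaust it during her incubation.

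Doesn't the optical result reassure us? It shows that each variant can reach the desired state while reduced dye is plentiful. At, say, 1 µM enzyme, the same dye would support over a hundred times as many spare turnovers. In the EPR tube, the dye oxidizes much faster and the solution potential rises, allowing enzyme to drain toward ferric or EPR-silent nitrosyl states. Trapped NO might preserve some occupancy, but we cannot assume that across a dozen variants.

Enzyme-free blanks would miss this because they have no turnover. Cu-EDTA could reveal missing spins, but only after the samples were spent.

How, then, can we hold the nitrosyl without continually spending electrons? More dye also feeds more turnover, and matching the dilute ratio would take several millimolar. Freezing early risks catching slow variants before they have converted. Neither stops the loss itself. When NO leaves a ferrous heme, nitrite can take its place and consume the electron, but if another NO binds first, the nitrosyl is restored at no cost. That competition depends on free NO, and her spare electrons can make only about two equivalents, some of which escapes into the headspace. A large added excess should push the dissociation backward and keep far more sites occupied.

She should not go ahead as written, because partial occupancy is likely. We would let enzyme, nitrite and dye react for about thirty minutes, then add an NO donor such as DEANO from an anaerobic alkaline stock to roughly 2 mM, about thirty equivalents. The tubes should stay capped for another hour before freezing. Since variants may differ, she should also freeze a matched sample before adding donor, and call a spectrum fully nitrosylated only when the line shape is largely preserved and the Cu-EDTA calibration gives about one spin per active site.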